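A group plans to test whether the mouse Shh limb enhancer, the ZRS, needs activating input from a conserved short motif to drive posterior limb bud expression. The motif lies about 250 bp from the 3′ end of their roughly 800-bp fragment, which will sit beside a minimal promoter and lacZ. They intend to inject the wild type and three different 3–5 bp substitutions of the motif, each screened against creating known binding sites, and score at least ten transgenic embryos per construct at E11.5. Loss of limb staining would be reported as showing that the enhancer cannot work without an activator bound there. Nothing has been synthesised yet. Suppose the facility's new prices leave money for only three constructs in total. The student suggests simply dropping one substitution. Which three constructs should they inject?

Wild type has to stay, because lost staining means nothing without it. The case for spending both remaining slots on substitutions is that one might accidentally create a repressor site. Your screen reduces that risk, though it cannot cover unknown sites. Integration effects worry me less, since ten independent transgenics per construct should distinguish reliable posterior staining from its loss.

But suppose both substitutions abolish staining. You would report that the enhancer cannot work without an activator there, having only tested the motif with all its neighbours present. The ZRS combines activating and repressing inputs, and the motif might serve to counteract inhibition from nearby sequence. Every substitution could then silence the reporter, even though the rest of the enhancer can drive expression without that input. A second substitution would agree with the first under either explanation.

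The motif's position offers a more searching comparison. Cutting just upstream of it removes the motif and its 3′ flank while leaving roughly 550 bp. That could plausibly suffice beside a minimal promoter, where sequence needed for long-range action is dispensable. If the substitution is silent but the truncation stains posteriorly, your proposed conclusion is wrong, and either local inhibition or an accidentally created repressor site becomes the better explanation. If both stain, the motif is dispensable in this assay. If both are silent, a requirement remains plausible but unproven, because the truncation could have lost other necessary sites and neither construct demonstrates binding.

That last outcome is where you would miss the second substitution, but I would accept the cost for a construct that can directly contradict your claim. I am fairly confident of the choice, though I cannot predict whether the short fragment will stain. Inject the wild type, your best screened substitution, and a 3′ truncation ending just before the motif.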